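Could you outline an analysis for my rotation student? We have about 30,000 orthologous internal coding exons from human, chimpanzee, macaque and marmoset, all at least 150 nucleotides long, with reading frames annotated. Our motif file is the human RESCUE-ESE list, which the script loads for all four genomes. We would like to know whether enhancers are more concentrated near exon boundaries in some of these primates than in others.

Your student can run a standard density comparison. These comparisons go wrong when each species is scanned with its own predicted list and one list carries artefacts. The zebrafish hexamers, for instance, are mostly C-rich and favour amino acids avoided near boundaries, so such lists need checking against base composition and motif-free trends. Your script applies one well-validated human list to humans and their close relatives, so differences between lists cannot enter the result.

1. Keep exons with reliable boundaries in all four species. Remove duplicates arising from alternative transcripts, along with sequences containing ambiguous bases.

2. Define the regions identically everywhere. The first and last 50 nucleotides make reasonable flanks, and the central 50 make a core that cannot overlap them at your minimum exon length.

3. Slide a six-base window along each region, one base at a time, and count matches to the list. A region of 50 nucleotides has 45 windows.

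4. Calculate density as total matches divided by total windows for each region and species.

5. Divide each flank's density by the core density, keeping the 5′ and 3′ ends separate. A ratio above one indicates boundary enrichment.

6. Obtain confidence intervals for species differences by resampling genes with replacement, keeping each gene's four orthologues together, and recalculating the ratios each time.

7. As a secondary test, shuffle synonymous codons and rescan. This is conservative, because it gives no credit for enhancer signal carried by amino acid choice.

Report the densities alongside the ratios and intervals. Expect similar profiles in such close relatives, and describe any difference as one in predicted enhancer distribution, since a match does not prove that a site functions.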